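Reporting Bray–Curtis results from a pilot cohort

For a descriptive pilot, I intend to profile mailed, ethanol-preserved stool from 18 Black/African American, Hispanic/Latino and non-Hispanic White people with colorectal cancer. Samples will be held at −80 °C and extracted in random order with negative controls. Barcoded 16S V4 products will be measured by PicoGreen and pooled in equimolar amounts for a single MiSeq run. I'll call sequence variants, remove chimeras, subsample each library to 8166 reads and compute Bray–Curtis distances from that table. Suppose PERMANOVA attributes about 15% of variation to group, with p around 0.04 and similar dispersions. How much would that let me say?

With three groups and 18 people, shuffled labels would explain about 2/17, or 12%, of the variation on average. Your 15% therefore corresponds to an adjusted R² of roughly 4%. The permutation test already allows for that baseline, so the p value stands, but the raw percentage makes the effect sound larger than it is.

I also considered whether one group might yield fewer reads and so appear to lack rare bacteria. Equimolar pooling should keep yields broadly similar, and even a modest MiSeq run gives roughly 100,000 reads or more per sample, over ten times your cutoff. Subsampling then equalises detection: a taxon at 0.1% contributes about eight reads in anyone. Taxa near 0.01% will come and go, but barely affect Bray–Curtis, which is dominated by abundant organisms. Depth is therefore an implausible explanation, provided all 18 libraries clear the cutoff.

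You could report modest evidence that stool composition differs among these groups in this cohort (R² = 0.15, adjusted R² about 0.04, p ≈ 0.04), with no sign that unequal dispersion explains it. That is a reasonable pilot finding to follow up. It would not identify which groups differ, separate race or ethnicity from diet, treatment or other correlates, or show that the difference is specific to cancer.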